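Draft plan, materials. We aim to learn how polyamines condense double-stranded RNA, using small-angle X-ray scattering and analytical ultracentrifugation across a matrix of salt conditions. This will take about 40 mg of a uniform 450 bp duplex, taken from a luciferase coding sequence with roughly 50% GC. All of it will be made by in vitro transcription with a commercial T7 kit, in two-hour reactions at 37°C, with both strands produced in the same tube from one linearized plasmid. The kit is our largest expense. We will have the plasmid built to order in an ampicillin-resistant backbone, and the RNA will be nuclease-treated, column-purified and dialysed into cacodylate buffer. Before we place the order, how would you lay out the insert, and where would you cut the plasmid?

Forty milligrams of a 450 bp duplex is about 140 nanomoles. At roughly 5 mg per millilitre, with half lost in processing, that means around 16 millilitres of reaction. Nucleotides should limit the yield, so anything transcribed outside the duplex wastes kit.

The familiar layout puts one insert between opposing T7 promoters. With a single cut in the backbone, though, the two polymerases together transcribe about 2,500 unwanted bases for 900 useful ones, nearly quadrupling the cost. Cutting just outside both promoters removes most of that waste, but leaves tails of about twenty bases. Nuclease would trim those imperfectly, and opposing polymerases would still share the same DNA.

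Would they meet often? At about 20 nanomolar template, each promoter must fire roughly every ten seconds, and a transit takes two or three. Encounters would be fairly common, though not necessarily fatal. Giving each strand its own copy of the sequence avoids both encounters and tails.

Two copies in inverted orientation would make an unstable palindrome. However, two direct repeats, with promoters pointing inward from the outer ends, give sense RNA from one and antisense from the other. A cut between them stops both polymerases. If each copy begins with three guanines and ends with three cytosines, both strands initiate well and the junction forms a blunt SmaI site.

Direct repeats should be manageable in a recA host. Matched starts should keep strand amounts similar, and the nuclease can remove any excess, along with most untemplated additions.

I would order that tandem pair, with each 450 bp copy including those terminal bases and no other SmaI site in the plasmid, and cut once at the junction. I would confirm complete digestion, since uncut circles consume nucleotides disproportionately, and check yield and duplex uniformity in one small reaction before buying the remaining kit. I am confident about the geometry, and reasonably confident about the estimated reaction volume.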